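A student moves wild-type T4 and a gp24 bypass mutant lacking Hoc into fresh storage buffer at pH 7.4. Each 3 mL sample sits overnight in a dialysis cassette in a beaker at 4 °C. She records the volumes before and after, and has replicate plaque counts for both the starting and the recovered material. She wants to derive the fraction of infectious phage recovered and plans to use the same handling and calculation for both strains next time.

The samples sat in dialysis cassettes, so buffer was exchanged by diffusion. T4 lacking both gp24 and Hoc can lose infectivity when pumped through hollow fibers, which is why size exclusion or a prior pilot is advised when that equipment is proposed. Here the genotype matches, but there is no pumped flow or applied pressure. The ordinary accounting applies.

Each plaque arises from one infectious unit. Plating a volume v of a sample diluted by a factor D gives an expected count n = Cv/D, where C is the titer. The estimate is therefore C = nD/v, using the mean of the replicate counts.

A sample of volume V contains CV infectious units. Dividing the final total by the starting total gives:

Recovery = (C after × V after)/(C before × V before).

The volumes stay in the formula because cassettes can gain or lose water. Swelling from 3.0 to 3.3 mL would lower the titer by about 9% with no phage lost.

She can calculate each strain's recovery this way and keep her shared procedure. No flow pilot is needed.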